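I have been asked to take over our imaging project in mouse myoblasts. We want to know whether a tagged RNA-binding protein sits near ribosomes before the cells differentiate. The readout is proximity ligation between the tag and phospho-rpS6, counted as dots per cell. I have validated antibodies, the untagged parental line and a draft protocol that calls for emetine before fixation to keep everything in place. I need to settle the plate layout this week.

The emetine step needs thought first. Its appeal is that it stops elongation irreversibly, but that only holds ribosomes on mRNA. If my protein needs ongoing translation to stay there, it may leave. Emetine and prolonged, high-dose cycloheximide can both lower this signal while inducing eIF2α phosphorylation, a marker of initiation arrest. I could end up imaging a state that I created. Nor can I count on drug-induced rpS6 phosphorylation to supply extra dots.

I will therefore choose the treatment by dose, duration and eIF2α status.

1. My candidate preservative will be cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. I expect about the untreated signal.
2. Vehicle-only wells will be my reference, since fixation may be enough by itself. Cells expressing the tag alone will give background.
3. Separate wells will get puromycin, or cycloheximide at 200 µg/ml for one hour. Both should lose many dots if the association requires translation.
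4. I will blot sister cultures for phosphorylated and total eIF2α. I will also probe for my protein and for phosphorylated and total rpS6, because dot counts depend on how much epitope is present.
5. From dots per cell, I will calculate retained signal as (treated − background)/(vehicle − background).
6. I will keep the preservative only if that value is near one and eIF2α phosphorylation remains at baseline. Otherwise I will shorten the exposure, reduce the dose or drop the drug.
7. On sucrose gradients, I will check that the protein runs with polysomes after mild cycloheximide and leaves them after puromycin.

This guidance rests on one protein in HeLa cells, so my myoblasts need their own check. It does not separate dose from duration or establish that eIF2α phosphorylation causes the loss. A very short emetine pulse might work, but it would have to pass step 6 too.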